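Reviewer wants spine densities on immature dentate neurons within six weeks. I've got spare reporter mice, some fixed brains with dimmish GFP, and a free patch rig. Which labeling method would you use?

I'd immunostain the fixed brains for GFP, provided the reporter marks immature cells sparsely enough to follow their dendrites. Amplification usually rescues dim GFP, and you'll know within a week.

Cut 50 to 100 µm sections, block in 5% serum with 0.3% Triton, and incubate in chicken anti-GFP at 1:500 to 1:1000 for 48 hours at 4°C, followed by an Alexa 488 secondary at 1:500. Add doublecortin if you need to confirm immaturity. Check what age your reporter captures, because spines only appear at around 16 days, and POMC-GFP cells are mostly too young.

Image with a 63x oil objective, using roughly 70 nm pixels and 0.2 µm steps. Count blind on two or three 20 to 30 µm segments per cell, always in the same part of the molecular layer. Aim for five to eight cells from each of four to six mice per group, with the mouse as your unit.

If the pilot is too faint or crowded, patch GFP cells in the spare mice with 0.2 to 0.3% biocytin and stain with fluorescent streptavidin. That gives bright, isolated cells, but allow three weeks and reserve the mice now. Even bright fills of young granule cells can give much lower densities than perfused tissue, possibly because slicing or filling makes new spines retract, so prepare every group the same way and never pool the two methods. Retroviral labeling is best for exact birthdating, though the three to four week wait makes it realistic only with virus and approval in hand.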